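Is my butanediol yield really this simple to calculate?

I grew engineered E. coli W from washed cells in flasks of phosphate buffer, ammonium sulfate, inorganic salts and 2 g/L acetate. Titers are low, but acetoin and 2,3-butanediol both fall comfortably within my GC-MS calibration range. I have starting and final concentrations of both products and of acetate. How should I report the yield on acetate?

Divide the increase in acetoin plus butanediol by the acetate consumed, both in g/L, and report the mean and spread across flasks.

That calculation misleads when the medium contains something like yeast extract, which can support growth and supply nearly all the product. In that case, you would switch to defined medium with about 0.9 g/L aspartate plus vitamins and subtract an acetate-free control. Your cells were washed and acetate is your only organic ingredient, so no supplement is competing for the credit. Keep your medium and use the ordinary yield.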